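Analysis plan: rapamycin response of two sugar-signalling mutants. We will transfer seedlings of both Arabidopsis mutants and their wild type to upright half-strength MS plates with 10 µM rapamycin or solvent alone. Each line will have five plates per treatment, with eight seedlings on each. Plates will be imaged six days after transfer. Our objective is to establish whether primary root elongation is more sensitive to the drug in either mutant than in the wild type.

Primary outcome. We will compare growth during the period when rapamycin is acting. Its effect on solid medium can disappear after a day or two, perhaps because it precipitates. Two inhibited days out of six would leave only about a third of the effect in the total, which could conceal a difference between lines.

Measurement. Tip positions will be marked on the plate backs at transfer and every 24 hours. Segments between marks will be traced on the final image. Each line's mean treated segment will be divided by its own mean solvent segment for the same day, giving a daily ratio. Cumulative lengths will not be used here, since they blur recovery.

Window. Because the fading is not well established across media, a pilot will fix one window for all lines. If the ratios climb towards 1, we will use the preceding interval, provisionally 0–48 hours. If inhibition persists steadily, we will use total growth.

Inference. We will test the line-by-treatment interaction on log growth within that window, with plate as a random effect. Full time courses and recovery times will also be reported.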